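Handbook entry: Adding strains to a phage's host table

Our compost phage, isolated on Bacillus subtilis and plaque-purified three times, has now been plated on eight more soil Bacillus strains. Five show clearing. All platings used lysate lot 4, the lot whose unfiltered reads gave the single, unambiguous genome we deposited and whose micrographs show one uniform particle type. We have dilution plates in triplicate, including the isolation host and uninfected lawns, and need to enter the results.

Score the plates as usual and enter the results as this phage's host range.

Attribution becomes a problem when plaque purification is the only evidence of purity. Two unrelated phages can persist through three rounds, and their stock will plaque on the hosts of both. Such a stock needs de novo genome assembly and particle measurements before its hosts are credited to one phage. Lot 4, however, has already yielded one genome and one particle type, and it is the very lot that went onto these plates. It needs no further purity work.

1. Record the lot number beside the results. The evidence of purity belongs to that material, and later users must be able to trace it.

2. Inspect the controls. Uninfected lawns should be even and free of plaques, and the isolation host should give its usual titer. Otherwise, a poor lawn or a decayed lysate could mislead you.

3. Look for individual plaques on each of the five strains that cleared. Plaques show replication, whereas concentrated lysate can clear a lawn without producing progeny.

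4. Calculate each titer as the plaque count divided by the product of the volume plated, in milliliters, and the dilution, expressed as a fraction. Use plates with well-separated plaques, since merged ones lower the count.

5. Divide each strain's titer by the titer on the isolation host. This efficiency of plating distinguishes good hosts from marginal ones. Give the mean and spread of the replicates so that readers can judge small differences.

6. Enter each strain as showing plaques, clearing only, or no visible effect. Include the medium, temperature and detection limit, because a negative result holds only under the conditions tested.

Strains with individual plaques go into the table as hosts under the phage's name.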